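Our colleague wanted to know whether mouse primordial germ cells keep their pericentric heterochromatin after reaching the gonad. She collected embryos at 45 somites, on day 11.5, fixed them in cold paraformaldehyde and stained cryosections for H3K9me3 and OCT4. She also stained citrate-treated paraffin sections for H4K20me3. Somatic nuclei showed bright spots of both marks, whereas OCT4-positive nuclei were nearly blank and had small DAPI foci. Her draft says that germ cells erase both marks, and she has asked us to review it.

Images like these can arise when germ cells still carry both marks but routine fixation fails to preserve their staining. Somatic cells escape the problem, so their bright spots cannot validate the blank nuclei beside them. Altered epitope availability is the suspected, unproven cause. Although overfixation is a tempting explanation, the remedy is more fixation, and citrate retrieval alone does not prevent false H4K20me3 loss. She should repeat the work as follows.

1. Fix tissue for three hours in ice-cold 4% paraformaldehyde. Use cryosections for H3K9me3, which is unreliable in paraffin.
2. Thaw the slides and remove the embedding medium with PBS.
3. **Post-fix on the slide for 30 minutes at 37 °C**, reasonably with 4% paraformaldehyde again, and rinse in PBS. This is the change that matters most. Give a companion slide only ten minutes at room temperature, which is too little, to expose any dependence on fixation. Keep heat retrieval for paraffin.
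4. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum. Incubate with antibodies against the mark and OCT4 overnight at 4 °C, then add fluorescent secondaries and DAPI.
5. Make nuclear spreads from fresh, pooled gonadal regions. Digest for six minutes at 37 °C in a trypsin-like enzyme, wash in PBS with 5% serum, and dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. Stain them likewise.
6. At identical imaging settings, compare mean germ cell and somatic intensities over whole nuclei and in above-background regions coinciding with dense DAPI.

Her small DAPI foci do not establish loss, because germ cell pericentromeres cluster less. She should expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3. Support from sections is limited and qualitative, so she can claim erasure only if post-fixed sections and spreads both show it.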